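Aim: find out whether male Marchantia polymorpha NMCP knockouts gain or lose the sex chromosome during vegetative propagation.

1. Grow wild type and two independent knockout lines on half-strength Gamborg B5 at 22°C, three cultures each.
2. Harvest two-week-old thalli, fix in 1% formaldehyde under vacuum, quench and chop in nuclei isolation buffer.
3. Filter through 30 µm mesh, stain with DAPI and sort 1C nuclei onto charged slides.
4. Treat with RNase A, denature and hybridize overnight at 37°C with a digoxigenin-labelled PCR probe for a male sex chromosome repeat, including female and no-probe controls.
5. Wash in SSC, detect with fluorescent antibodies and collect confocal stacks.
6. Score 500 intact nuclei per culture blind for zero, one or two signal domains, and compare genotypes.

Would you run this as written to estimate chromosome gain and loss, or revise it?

Counting spots works only if one chromosome gives one spot equally often in every genotype. NMCP is a lamina-like protein, so removing it may change nuclear mechanics and chromatin packing. Our probe marks a repeat region, which could loosen into two domains without any chromosome being gained. Settling onto charged slides and denaturation could add to this by spreading softer mutant nuclei further. Conversely, two real copies could cluster into one domain. Fixation and confocal stacks help preserve and resolve shapes, but cannot tell us which explanation applies, and both knockout lines could share the artefact.

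Then we have DAPI and the sorter, which select on DNA content, the very thing we suspect has changed. The male chromosome is roughly 3 to 5 percent of the genome, so a generous 1C gate would probably retain most gains and losses, while a tight gate would trim them. Sorting usefully excludes replicated nuclei, but it could also discard cells with broader segregation errors.

Formaldehyde restricts probe access as well as preserving structure, and that effect may differ with chromatin compaction. A nucleus with no signal might therefore simply have failed to hybridise. Female and no-probe controls establish specificity and background, but cannot show that hybridisation worked in a particular male nucleus. RNase is helpful because it removes repeat transcripts, and a 30 µm mesh is far too wide to select among these small nuclei.

I would revise the plan in two ways. First, we should base the estimate on mitotic chromosome spreads from unsorted apical notches, using the male probe to identify the chromosome in cells with a countable set of eight autosomes. Second, we should include a differently labelled autosomal probe and score loss only where that probe works. We will score fewer cells and may miss very rare events, but I am fairly confident that the original design risks mistaking altered nuclear organisation for altered chromosome number, although I cannot say how large that error would be.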